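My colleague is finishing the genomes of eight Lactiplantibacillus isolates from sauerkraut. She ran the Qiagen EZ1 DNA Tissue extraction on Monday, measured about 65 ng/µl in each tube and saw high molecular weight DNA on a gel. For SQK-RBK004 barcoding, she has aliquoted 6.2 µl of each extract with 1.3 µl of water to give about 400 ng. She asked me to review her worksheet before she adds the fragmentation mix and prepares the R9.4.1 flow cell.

Her arithmetic is correct, but I would remake the tubes with 2 µl of extract and 5.5 µl of nuclease-free water. Rapid library preparation is reportedly inhibited once a reaction contains more than 2 µl of EZ1 eluate, perhaps because of sodium azide. Her tubes hold about three times that much, and neither the gel nor the concentration would reveal the problem.

The new tubes will contain 130 ng each. Missing the stated input is the smaller risk, because chromosomes can close from around 125 ng. I would not add a cleanup, even for a low A260/230, which this buffer causes by itself. Only if an extract fell far short, or she needed all 400 ng, would I use 1× AMPure beads, elute in about 20 µl of water and measure again.

The volume limit has little evidence behind it, so she could spend two spare barcodes on one original tube and a bead-cleaned portion of the same extract. She should aim for at least 50× coverage per isolate and suspect carryover first if good DNA gives few reads.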